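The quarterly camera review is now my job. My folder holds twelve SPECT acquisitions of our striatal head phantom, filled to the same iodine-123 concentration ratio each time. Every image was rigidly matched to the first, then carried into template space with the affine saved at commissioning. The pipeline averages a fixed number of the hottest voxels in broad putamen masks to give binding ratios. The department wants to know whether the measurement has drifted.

The main thing is to plot the ratios by date with the voxel count left as it is. An unchanged analysis is what lets me see a change in the camera.

I did consider whether the count needs scaling. It does across adult patients, whose striatal volumes follow roughly intracranial volume^0.4. Affine fitting leaves the smaller heads with disproportionately large striata, and a set count picks out too hot a portion. Multiplying the count by the native-to-template determinant raised to 0.6 removes much of that inflation.

But my folder contains one plastic head, with the same inserts and the same saved affine throughout. The rigid step changes no volumes. The inserts therefore occupy the same template volume every quarter, and head size cannot contribute to a trend.

I'll calculate hottest-voxel mean over reference, minus one, for each side, and compare the values with our commissioning baseline and tolerances. If I see a step or a steady slope, I'll check the filling records first, followed by energy peaking, uniformity, orbit radius and reconstruction settings.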